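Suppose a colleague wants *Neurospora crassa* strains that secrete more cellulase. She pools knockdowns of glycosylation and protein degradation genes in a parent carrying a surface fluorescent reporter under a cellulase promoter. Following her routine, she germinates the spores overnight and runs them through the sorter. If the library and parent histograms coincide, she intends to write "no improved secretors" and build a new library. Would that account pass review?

It would not, because she would have shown only that the germlings look alike. In *Trichoderma reesei* with such a reporter, this kind of library can match its parent as germlings while containing hypersecretors. The evidence is narrow and the cause unsettled, so in *Neurospora* this is a risk to check.

She should grow the pool and a marker-matched parent for 24 hours on glucose, then induce both on 2% microcrystalline cellulose for about 72 hours. Next she should digest the walls in osmotically stabilized buffer, filter, and compare the protoplasts at similar sizes. In *Trichoderma*, these can stay fluorescent and reveal a brighter subpopulation. Her fungus may need different timing, and she must check that its signal survives digestion.

If bright protoplasts appear, she can sort them singly, regenerate them, and assay endoglucanase per unit of mycelial protein in flasks against that parent. Not every bright clone will be better, and sorting has not been shown to beat random picking, so she should include about 20 random clones beside 20 bright ones. She should keep the library until it has been examined under production conditions.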